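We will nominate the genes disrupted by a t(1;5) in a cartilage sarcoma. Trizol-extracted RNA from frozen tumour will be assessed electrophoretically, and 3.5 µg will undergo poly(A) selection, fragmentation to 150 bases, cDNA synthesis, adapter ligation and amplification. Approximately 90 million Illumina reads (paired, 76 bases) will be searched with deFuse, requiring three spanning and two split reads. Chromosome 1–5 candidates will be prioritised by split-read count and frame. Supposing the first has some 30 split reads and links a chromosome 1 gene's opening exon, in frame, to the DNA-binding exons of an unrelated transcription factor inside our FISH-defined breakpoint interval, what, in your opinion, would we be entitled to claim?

deFuse finds fusions from read pairs that map to two genes and split reads that cross the junction. Library chimeras and misalignment can mimic both, but chimeras mostly give scattered, weakly supported junctions, and misalignment mostly joins similar sequences. Neither plausibly puts some 30 split reads on an in-frame exon junction between unrelated genes, just where FISH independently places the break.

You could therefore nominate these as the genes disrupted by the t(1;5), forming an expressed fusion predicted to place the transcription factor's DNA-binding domain under the chromosome 1 gene's promoter. Junction RT-PCR with Sanger sequencing is the routine confirmation. Claims of recurrence or oncogenic activity would require further tumours and functional work.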